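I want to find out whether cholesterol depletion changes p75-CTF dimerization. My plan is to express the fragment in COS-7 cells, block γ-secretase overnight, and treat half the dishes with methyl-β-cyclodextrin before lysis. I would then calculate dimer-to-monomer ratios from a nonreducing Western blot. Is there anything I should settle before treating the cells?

Settle the sample buffer. Without reductant, lysate p75-CTF can smear and show little monomer, so your ratio could mislead you about cholesterol. If yours smears, start with 1% β-mercaptoethanol, which appears to remove smearing yet retain Cys257-linked dimer.

Run equal, identically heated aliquots of one dimer-containing lysate at 0% and 1% final, spaced apart on one gel. You want less smear and no loss at roughly 50 kDa. If you get both, prepare depleted and control samples exactly alike at 1%, and report that concentration with the relative change.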